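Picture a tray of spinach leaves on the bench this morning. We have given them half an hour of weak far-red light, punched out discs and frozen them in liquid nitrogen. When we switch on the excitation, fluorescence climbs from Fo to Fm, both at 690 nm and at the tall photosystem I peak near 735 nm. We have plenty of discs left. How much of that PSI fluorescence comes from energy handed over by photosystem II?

Dividing the two Fv/Fm values overestimates it, because PSII itself shines into your PSI channel. Going far redder fails too, since PSII's tail outlasts the PSI band. So first measure R, meaning Fv/Fm, and Fm from 730 to 780 nm. Detect where R bottoms out, around 750 nm. Even there, a PSII share, γ, remains. Get it by fitting R = γR690 + (1 − γ)RI across the scan, with γ = (a + bλ)/Fm, adjusting a, b and pure PSI's ratio, RI. Your answer is (R/R690 − γ)/(1 − γ).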